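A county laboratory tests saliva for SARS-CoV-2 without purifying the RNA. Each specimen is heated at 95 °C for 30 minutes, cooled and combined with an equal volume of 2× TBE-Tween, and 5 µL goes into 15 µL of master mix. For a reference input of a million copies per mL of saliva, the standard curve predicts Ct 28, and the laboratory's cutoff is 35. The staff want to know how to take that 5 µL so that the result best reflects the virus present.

Start with what enters the well. The aliquot contains 2.5 µL of saliva, or 2,500 genome copies at the reference input. With perfect doubling, N copies reach a threshold amount T when N × 2^Ct = T.

Unpurified saliva also contributes particulates, which probably inhibit the reaction. If it behaves as though only a fraction f of the template were present, then f × N × 2^Ct = T. Comparing the two expressions gives:

Delay = observed Ct − expected Ct = log₂(1/f).

The apparent fold loss is therefore 2^delay. This laboratory has seven cycles to spare, so a loss beyond 128-fold makes the reference negative. Mixing just before transfer can cause losses of that order, and weaker specimens need much less to disappear.

Particles sink, whereas dissolved RNA stays in the liquid, and the procedure follows from that difference. Finish mixing when the buffer goes in. Leave the tube upright at room temperature for at least five minutes, then pipette from the upper layer alone. Never remix between wells, and repeat the wait after any disturbance. A quick spin needs separate validation.

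This argument does not guarantee a benefit, and laboratories report mixed outcomes. Measure it by spiking a few dozen negative salivas with inactivated virus at the reference input before heating. Because f varies by donor, do not pool them. Compare delays and detection rates in mixed and settled replicates, for every primer set, using a cutoff grounded in your own curve and detection limit.

Finally, f can remain small after settling, and it need not be equal for different targets. Normal RNase P therefore cannot establish that viral RNA would have been detected, and neither can appearance. A separately spiked aliquot probes that more directly. When it fails, or infection is suspected despite a negative, use extraction or a swab, because extra dilution and heating are undependable.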